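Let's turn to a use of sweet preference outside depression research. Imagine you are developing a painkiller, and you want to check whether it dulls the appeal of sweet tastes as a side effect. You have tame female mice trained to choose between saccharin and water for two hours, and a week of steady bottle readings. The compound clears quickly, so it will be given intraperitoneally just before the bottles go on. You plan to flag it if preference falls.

Now, what can make that number fall? It is 100 times sweet intake divided by sweet plus water intake, so more water will do it. And an unfamiliar injection can increase water drinking even in tame mice, even when the syringe holds only saline. You could flag your painkiller although the animals drank as much sweetener as ever.

Our knowledge here is thin and concerns males drinking strong sucrose. For females on saccharin, you must check. Measure both fluids over three or four sessions without injections, subtract empty-cage drip, and then inject vehicle immediately before a session. Does water rise?

If so, repeat that every day, right up to dosing, and budget about two weeks. Daily injections tend to let the response fade, whereas alternate days may not. Normal drinking on a day off proves nothing. You want water back down on days with a needle. Three straight sessions with water and preference in their original ranges is a reasonable, unproven target. Make those your baseline, run vehicle controls alongside the painkiller, and read both volumes before the ratio.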